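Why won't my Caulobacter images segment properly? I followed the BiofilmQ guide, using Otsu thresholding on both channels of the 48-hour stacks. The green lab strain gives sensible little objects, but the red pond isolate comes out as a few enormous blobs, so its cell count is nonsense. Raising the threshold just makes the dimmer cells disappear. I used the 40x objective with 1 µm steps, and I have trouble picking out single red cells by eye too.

Your images probably don't resolve the red cells, so no threshold will separate them. Caulobacter cells are only about 0.6 µm wide, less than your step size, and the pond isolate may pack into tighter rosettes than the lab strain.

I'd work through it in this order:

1. Check the raw red stack for saturation, which merges neighbours, and reduce the gain if needed. If it's dim and grainy instead, average two to four scans.
2. Reimage one dense patch through a #1.5 coverslip with a 63x or 100x oil objective, using 60 to 100 nm pixels and 0.2 to 0.3 µm steps. High-NA water or silicone immersion is better for thick films.
3. If you can now see individual cells, denoise, apply a top-hat filter slightly wider than a cell, threshold each channel separately and split clumps by watershed. Check against a small hand-counted region.
4. If they still merge, use BiofilmQ's cube segmentation and report biovolume for both strains, remembering that cubes aren't cells.

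Biovolume may also rescue your existing stacks if you only need abundance and distribution, provided the threshold keeps the dim cells. For true counts, try a sparser time point, such as 12 to 24 hours. Before reporting clumping as a trait of the pond isolate, check in brightfield that it also clumps untagged, in case the red construct is contributing.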